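Dear student,

A conditional mouse knockout is meant to leave a gene working until the enzyme Cre removes it. In one Atf4 allele, however, the inserted DNA already disrupts splicing. Homozygous controls without Cre lack the protein, so deletion seems to do nothing.

Fly researchers block synapses with tetanus toxin light chain and use an inactivated version for comparison. That version can slightly alter neuronal branching too, possibly through residual activity, concealing subtle effects. In both cases, the control has already moved toward the treated state.

Now to your question.

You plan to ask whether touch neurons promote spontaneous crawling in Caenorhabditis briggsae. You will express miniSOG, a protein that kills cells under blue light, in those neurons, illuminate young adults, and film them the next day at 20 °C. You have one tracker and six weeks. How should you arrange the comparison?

Unlit siblings are tempting, but they carry the tool, just as the mice carry the insertion and the flies the disabled toxin. If carrying it slows them, ablation will look weak, and you could wrongly dismiss the neurons.

In C. elegans, miniSOG in touch neurons can impair crawling without illumination, for unknown reasons, so lit and dark siblings may match because both are defective. Labs' results are mixed, and in your species this is only a suspicion. Check it by tracking carriers and background-matched noncarriers, each lit and dark. Borrow the conditions that reveal slowing in C. elegans: undisturbed hermaphrodites on food, settled for 30 minutes and recorded for 15. Compare the two dark groups first. If the carriers are slower, try independent or lower-expression lines before believing any null.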